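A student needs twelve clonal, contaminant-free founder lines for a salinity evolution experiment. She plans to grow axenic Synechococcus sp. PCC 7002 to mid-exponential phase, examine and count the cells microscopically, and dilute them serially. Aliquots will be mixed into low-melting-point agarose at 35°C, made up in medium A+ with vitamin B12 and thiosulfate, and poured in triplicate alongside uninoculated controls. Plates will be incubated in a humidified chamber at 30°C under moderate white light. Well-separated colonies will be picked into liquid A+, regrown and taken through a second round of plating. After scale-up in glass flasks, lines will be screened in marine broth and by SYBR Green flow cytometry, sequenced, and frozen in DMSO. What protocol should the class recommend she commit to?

The first thing to weigh is whether a colony really descends from one cell. PCC 7002 can occur as pairs or short chains, but these are sisters, so they still give clonal colonies. Clumps of unrelated cells would matter more, and the microscopy should reveal them. With roughly fifty colonies on a plate of about 55 square centimetres, the chance that any given colony has a neighbour within a millimetre is around three percent. Choosing well-separated colonies and plating twice makes a mixed founder very unlikely.

Temperature also looks safe. This strain grows well near 38°C, so agarose at 35°C should not harm it. Low-melting-point agarose generally sets in the mid-twenties, as the plates will during ordinary cooling on the bench, and it does not remelt until roughly 65°C. Once set, it will therefore hold cells in place at 30°C.

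Nor should anything run out during the week or two that colonies need. The strain requires vitamin B12, which her A+ supplies, and a few dozen small colonies contain far less biomass than the same volume of liquid medium supports. Carbon dioxide diffuses through a few millimetres of gel in roughly an hour, comfortably faster than the cells double. Humidification limits the evaporation that would concentrate salt and preselect the founders, while thiosulfate and moderate light reduce oxidative stress on isolated cells.

A hidden heterotroph is the remaining concern, since marine broth will not grow everything. However, she starts with an axenic culture, purifies it twice, and adds flow cytometry, which can detect DNA-containing cells that lack pigment whether or not they grow in broth. The strain's multiple chromosome copies could carry different variants, but roughly twenty generations per colony allow considerable segregation, and sequencing will document each founder.

I would recommend that she go ahead as planned. I am fairly confident that the risk of mixed or contaminated founders is low, and none of these concerns justifies changing the protocol.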